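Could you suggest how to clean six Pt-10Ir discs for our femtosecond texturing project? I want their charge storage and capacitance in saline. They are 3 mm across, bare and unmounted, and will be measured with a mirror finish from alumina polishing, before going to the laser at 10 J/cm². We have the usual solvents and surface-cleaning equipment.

You might fear that solvent will soften a mount or seal, but these discs have neither. Cleaning just ahead of a surface measurement does raise another question, since whatever lifts residue may lift delicate parts of the specimen too. Once this alloy is textured at your fluence, a minute of ethanol sonication can break off 5–10 µm pieces and lower both your readings with no obvious damage. That is why textured parts are better cleaned with CO₂ snow, which stabilizes them similarly and takes smaller pieces.

Such loss requires fragile projections, though, and your discs will be mirror-smooth when measured. Ordinary sonication is right for them. Rinse off the slurry, sonicate for a few minutes in ethanol and then in deionized water, and give them a final rinse. Dry them under nitrogen, handle them by the edges, and go ahead with your measurements.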